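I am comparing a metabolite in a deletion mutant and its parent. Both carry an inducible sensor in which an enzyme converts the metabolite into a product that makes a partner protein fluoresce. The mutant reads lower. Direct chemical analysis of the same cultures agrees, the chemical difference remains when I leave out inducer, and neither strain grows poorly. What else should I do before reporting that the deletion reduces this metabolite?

Measure both strains without the sensor. Leaving out inducer does not accomplish that, since a leaky promoter can supply enzyme that consumes your metabolite, and the genotypes may compensate differently. All your checks could pass even if the deletion by itself increases the pool.

1. Grow each genotype induced, uninduced and with empty vector, using identical media, metabolite supply and harvest timing.
2. Quantify the metabolite chemically in every culture and normalize to biomass.
3. Form the ratio R = mutant / parent in each condition. Use the empty-vector ratio to describe the deletion.
4. Estimate log(R with sensor) − log(R with empty vector) and its confidence interval across biological replicates. If it clearly differs from zero, the effect depends on the construct, even when induced and uninduced ratios match.
5. Blot uninduced samples for the enzyme to check for leakage.
6. Confirm the empty-vector result with a second chemical method, treating any conflict as unsettled.

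Evidence for outright reversal is narrow, and the sensor remains useful for screening. Until these measurements are done, restrict your claim to sensor-carrying cells.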